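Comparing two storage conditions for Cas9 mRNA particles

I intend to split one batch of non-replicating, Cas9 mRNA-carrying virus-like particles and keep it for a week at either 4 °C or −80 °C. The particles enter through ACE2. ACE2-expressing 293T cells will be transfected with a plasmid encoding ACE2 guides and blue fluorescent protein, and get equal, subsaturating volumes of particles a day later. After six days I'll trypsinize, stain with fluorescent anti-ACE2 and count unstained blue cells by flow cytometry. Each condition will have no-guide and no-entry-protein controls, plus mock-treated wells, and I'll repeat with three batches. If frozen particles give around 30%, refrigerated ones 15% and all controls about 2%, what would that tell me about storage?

Loss of staining could reflect ACE2 internalization, trypsin damage or poor labelling instead of editing. Such effects would need to explain 13 to 28 percentage points above background. No-guide cells experience the same particle binding, trypsin and antibody yet give only 2%, and entry-related internalization should reverse well within six days. Edits that spare the epitope will be missed, but proportionally in both arms.

Timing could also matter, since ACE2 is both receptor and target. However, the guides cannot cut until Cas9 arrives, and entry takes hours whereas receptor loss takes days. Six days allows roughly five or six divisions, diluting existing ACE2 at least thirtyfold. The blue plasmid signal fades too, but equally for both conditions.

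Saturation is slight. Background correction gives about 29% and 13%, corresponding under a rough Poisson model to 0.34 and 0.14 effective hits per cell.

The result would mean that a week at −80 °C, including the thaw, preserves roughly twice as much functional editing activity as a week at 4 °C, making freezing the better choice. It would not show how either compares with fresh particles, or whether the refrigerated ones lost entry capacity or intact mRNA.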